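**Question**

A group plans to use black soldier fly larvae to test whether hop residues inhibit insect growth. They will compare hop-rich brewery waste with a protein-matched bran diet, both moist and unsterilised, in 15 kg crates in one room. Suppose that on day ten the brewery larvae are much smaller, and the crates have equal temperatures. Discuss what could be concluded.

**Model answer**

The inference depends on conditions having been equal throughout, yet they are compared only once, at the end. Where an early difference can dissipate, late agreement understates it. Aquarium water shows this: its bacteria can resemble those of controls soon after antibiotic dosing stops, probably through water exchange, while the fish's skin community is still changed.

Here the substrate may have lost its heat while the larvae retain the effects. Stunting from an early hot spell would then be wrongly taken as evidence of an inhibitor.

The group can conclude only that larvae grew less in the brewery crates. Substrates self-heat on separate schedules, and a mid-trial gap exceeding 20 °C can close by harvest, so heat, nutrition and hops all remain candidates. They should record core temperature in every crate at least daily from setup. If the histories differ, they should run both diets cooled and uncooled, with ration, moisture and density fixed, and confirm that the cooled curves match. A narrowing weight gap would point to heat.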